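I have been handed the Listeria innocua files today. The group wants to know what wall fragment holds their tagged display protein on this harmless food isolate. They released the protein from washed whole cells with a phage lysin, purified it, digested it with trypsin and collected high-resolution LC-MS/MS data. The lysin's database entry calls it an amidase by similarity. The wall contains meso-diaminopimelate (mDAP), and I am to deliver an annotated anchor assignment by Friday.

Similarity does not tell me which bond was cut, and those cells still had their own hydrolases. CD27L digests of intact C. difficile can give anchors lacking L-Ala. That may not carry over to Listeria, so I need to test both possibilities.

I will end the peptide at the sorting-motif threonine and list stems with and without the first alanine, including dimers trimmed on either or both stems. Sugar-bearing and amidated candidates stay in too.

Before any such modification, a full tetrapeptide adds 443.202 Da and a trimmed one adds 372.164 Da. Unfortunately, an untrimmed tripeptide also adds 372.164 Da. I could get a perfect match and draw the wrong molecule.

Fragments will have to decide. Losing 129.043 Da with alanine retained, leaving y ions shifted by 243.122 Da, would put Glu first. Losing 89.048 Da would put alanine last. Losses of 71.037 and 200.080 Da would favor the untrimmed form. I want several consistent ions that the protein itself cannot supply, and I will seek the alanine-free addition of 301.127 Da as corroboration.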